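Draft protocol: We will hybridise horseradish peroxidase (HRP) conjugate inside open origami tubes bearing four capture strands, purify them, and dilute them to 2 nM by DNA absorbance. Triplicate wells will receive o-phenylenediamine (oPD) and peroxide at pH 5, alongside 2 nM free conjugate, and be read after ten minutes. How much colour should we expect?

Comments: The two matching concentrations count different things. A carrier can be empty, and housing an enzyme may change its rate, so pale tube wells could be mistaken for failed assembly.

Such tubes can be about fivefold slower than free conjugate with oPD, and slower still with tetramethylbenzidine, though their occupancy is unknown. Results vary between labs for untested reasons: well-loaded closed cages can reach 9–10 times free turnover with ABTS at pH 7.5. Assume neither, and add these steps.

1. Pilot tubes at 0.2, 0.6, 2, 10, 20, 40 and 80 nM.
2. Add non-capturing origami to the free reference, matching pH, salts and solvent.
3. Load and purify tubes lacking capture strands to reveal leftover enzyme.
4. Calculate r, the per-mole ratio of tube to conjugate initial rates, across independent loadings.
5. Use 2/r nM tubes, and confirm the colour at ten minutes.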